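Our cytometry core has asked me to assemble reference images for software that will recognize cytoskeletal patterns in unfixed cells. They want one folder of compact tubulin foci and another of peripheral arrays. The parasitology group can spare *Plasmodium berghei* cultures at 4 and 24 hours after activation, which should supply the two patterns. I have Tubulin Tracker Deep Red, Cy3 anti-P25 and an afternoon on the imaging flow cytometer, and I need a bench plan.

Above all, I must give the 24-hour cells 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes and wash them before adding dye. With about 60 subpellicular microtubules, ookinetes sound like the easy class, but intact ones barely stain, apparently because the probe cannot enter. Direct staining would fill my array folder with blank cells. The 4-hour cells label without help.

I will work in this order:

1. I make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS.
2. I harvest, break up ookinete clumps through a 26-gauge needle, and hold back some cells to stain untreated.
3. I carry out the 2-minute treatment on the remaining 24-hour cells, using enriched PBS for both treatment and wash.
4. I stain every tube in that buffer with 1:2000 tracker and Cy3 anti-P25 for 45 minutes at room temperature.
5. I resuspend in Dulbecco's PBS without calcium or magnesium, pass the cells through 40 µm mesh, and acquire.
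6. I gate on P25, followed by circularity and aspect ratio, ignoring tubulin signal.

Support for this treatment is thin, and other groups have had mixed results. Before exporting anything, I will check that treated ookinetes show a peripheral pattern missing from the untreated tube. I expect it in only some cells and will record the fraction. If there are too few, I will adjust concentration and time, settling on the gentlest condition that labels cells without distorting them.

Dark ookinetes must not be annotated as lacking microtubules, since that would take fixed-cell immunofluorescence or electron microscopy. The software should learn where the signal lies, because brightness partly measures access. My accompanying note will say that round cells may include unfertilized females, and that treated cells, although unfixed, have not been shown to be alive or motile.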